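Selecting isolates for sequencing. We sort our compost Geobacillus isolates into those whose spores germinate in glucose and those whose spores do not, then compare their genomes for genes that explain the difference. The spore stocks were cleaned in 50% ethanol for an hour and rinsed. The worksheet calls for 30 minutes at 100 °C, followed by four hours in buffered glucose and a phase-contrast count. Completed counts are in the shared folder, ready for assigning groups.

1. Set those counts aside. Ethanol followed by this heating can cut germination to 5% or less, despite rinsing, so responsive isolates could enter the negative group.
2. Repeat the assay on unheated stock, washed four times with water. The ethanol has already activated it.
3. If you prefer heat activation, prepare fresh spores using only water washes, because the two treatments are alternatives.
4. Assign groups from single-treatment counts. The evidence covers few strains, so try each treatment separately, with sugar-free controls, before calling an isolate negative.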